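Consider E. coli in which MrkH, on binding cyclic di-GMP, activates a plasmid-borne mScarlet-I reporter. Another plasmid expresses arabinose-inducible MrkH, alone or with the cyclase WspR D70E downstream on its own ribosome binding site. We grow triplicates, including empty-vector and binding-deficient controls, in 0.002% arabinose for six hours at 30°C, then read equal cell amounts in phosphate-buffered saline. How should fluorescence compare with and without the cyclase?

Reporter output depends on how much MrkH is bound to cyclic di-GMP. With MrkH alone, the endogenous nucleotide pool should support some transcription. WspR D70E carries a substitution intended to mimic activating phosphorylation, and expressing this cyclase should enlarge the pool and increase MrkH occupancy. Six hours at 30°C allows ample time for expression and substantial mScarlet-I maturation.

One concern is that adding wspR changes the amount of MrkH, for example by altering transcript stability or competing for ribosomes. However, mrkH remains first in the transcript, with the same promoter and its own translation signals, and modest induction should limit the burden. To mimic a severalfold response, the downstream gene would have to raise MrkH abundance substantially. To conceal one, it would have to cause a comparably large fall. A small shift is more plausible, and it would affect the exact fold change without reversing the comparison.

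Elevated cyclic di-GMP can also promote clumping, which makes optical density a less accurate measure of cell amount. In well-resuspended samples, that error is likely to be small beside transcriptional activation. The binding-deficient control also helps expose any general effect on fluorescence that does not require nucleotide sensing.

Cells expressing MrkH with WspR D70E should therefore be clearly brighter than equal amounts of cells expressing MrkH alone, reflecting higher cyclic di-GMP. MrkH alone should give a lower signal, probably somewhat above background, while the empty-vector and binding-deficient controls should remain near basal reporter output. The fluorescence ratio will not directly equal the ratio of nucleotide concentrations, because binding and promoter activation can saturate.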